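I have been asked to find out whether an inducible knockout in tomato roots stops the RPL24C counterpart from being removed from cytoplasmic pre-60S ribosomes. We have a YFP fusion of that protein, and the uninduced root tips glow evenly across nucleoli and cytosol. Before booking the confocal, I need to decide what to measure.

That bright cytosol rules out my fusion. Fluorescence adds free and bound protein together, so retention on particles need not raise it. In Arabidopsis, blocked release actually dims cytosolic RPL24C-YFP, contrary to yeast and human cells. I need a normally nucleolar factor whose release depends on this step. I will make the tomato equivalent of YFP-NOG1-1, check that its cytosol starts dark, and score the gain in background-subtracted cytosolic intensity against controls. Since I am extrapolating to tomato, I will confirm retention by mass spectrometry of cytosolic 60S fractions.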